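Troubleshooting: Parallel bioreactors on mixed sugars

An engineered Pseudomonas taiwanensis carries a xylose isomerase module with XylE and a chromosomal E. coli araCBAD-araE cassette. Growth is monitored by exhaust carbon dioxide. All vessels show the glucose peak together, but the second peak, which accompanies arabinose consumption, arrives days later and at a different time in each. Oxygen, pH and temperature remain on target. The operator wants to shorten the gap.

**Likely cause:** The second peak may come from mutants that have inactivated a harmful cassette gene. Suspect araE first. In this background, even one natively regulated copy impairs arabinose growth, and araCBAD is sufficient without it. Boosting transport or expression could therefore lengthen the gap.

**Diagnosis:** Isolate colonies from independently seeded vessels after the second peak. Retest them on arabinose beside the original stock, measuring lag and the slope of ln(OD) against time separately. Sequence the cassettes of those that start promptly. Repeated nonsense or frameshift mutations identify a gene to remove. Where changes are missense, use a deletion to establish whether the gene remains necessary.

**Remedy:** Engineer the indicated change into the unevolved parent, most likely by installing araCBAD alone. Require it to match the isolates in both lag and rate before replacing the seed stock.

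**Caution:** Reports from different labs are mixed, so confirm the fix in your own reactors. If the reduced cassette fails, especially at low arabinose concentrations, test a series of weakly expressed transporter variants.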